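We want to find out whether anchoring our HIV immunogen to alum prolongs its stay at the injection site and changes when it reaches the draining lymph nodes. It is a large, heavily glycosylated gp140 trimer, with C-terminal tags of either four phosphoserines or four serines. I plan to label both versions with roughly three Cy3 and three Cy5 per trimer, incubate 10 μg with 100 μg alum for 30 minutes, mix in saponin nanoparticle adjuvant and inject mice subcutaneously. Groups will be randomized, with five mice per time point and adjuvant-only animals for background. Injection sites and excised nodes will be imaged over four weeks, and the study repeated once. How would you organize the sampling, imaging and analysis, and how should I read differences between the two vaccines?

Fluorescence responds to dye, whether it sits on an intact trimer or a fragment. A lasting depot or late node signal could therefore be labelled debris. Small fragments usually clear quickly, but charged dyes can linger in phagocytes, which could matter over four weeks. The paired labels offer a check, since extensive proteolysis separates them and lowers FRET. That also brightens Cy3, so directly excited Cy5 is the better measure of amount.

The labels could also hide a difference if they made the serine version stick to alum. Six dyes on a large glycoprotein are unlikely to rival phosphate ligand exchange, and both versions carry them. Measuring retention on alum after adding saponin nanoparticles and challenging with serum would settle this. Tissue attenuation and adjuvant autofluorescence should be similar between arms, although background will limit detection in faint nodes.

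If anchoring did nothing, the two vaccines would give overlapping site decay curves and node time courses. If it merely retained debris, site fluorescence would persist while FRET fell towards the level of digested trimer.

The design is sound. Image sites immediately after injection and repeatedly thereafter, and collect draining nodes at roughly 6 hours and days 1, 3, 7, 14, 21 and 28, using fixed, unsaturated settings. Subtract adjuvant-only background, correct for each conjugate's brightness, and normalize sites to their initial signal. Compare site half-times, node peak times and areas under the curves. Section sites and nodes for acceptor-photobleaching FRET, with intact and digested standards and a follicular dendritic cell marker. The likeliest result is that the serine version leaves within days and peaks early in nodes, while the phosphoserine version persists for weeks and accumulates later. A weaker early node signal then indicates delayed delivery, and preserved FRET in late follicles supports the presence of largely intact antigen.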